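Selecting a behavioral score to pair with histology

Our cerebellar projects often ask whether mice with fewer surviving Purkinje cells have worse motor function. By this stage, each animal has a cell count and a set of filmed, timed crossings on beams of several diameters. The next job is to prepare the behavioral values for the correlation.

Classify every crossing as walk, crawl or fail before correlating anything.

1. Score blind. Belly dragging or side clasping is crawling, and falls, jumps or rescues are failures. Crawlers can match walkers' times, obscuring a relationship with cell loss.

2. Correlate counts with each mouse's walks divided by all attempts, then examine times and slips by style.

3. Report every diameter, because only the intermediate or narrowest beams may reveal impairment.

4. Check whether your mice crawl as fast as they walk on the same beam, since labs' findings conflict.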